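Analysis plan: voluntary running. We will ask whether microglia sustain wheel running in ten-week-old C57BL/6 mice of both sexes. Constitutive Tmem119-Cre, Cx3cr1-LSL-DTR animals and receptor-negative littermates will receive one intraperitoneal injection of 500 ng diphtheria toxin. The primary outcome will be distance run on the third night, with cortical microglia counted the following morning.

We will presume lung involvement, since 500 ng also depletes lung interstitial macrophages and some lung monocytes. Both genotypes will therefore have an additional 50 ng arm, a dose that removes interstitial macrophages without reducing microglia. Satellite animals will provide 24-hour lung counts, and every arm will provide day 3 microglial counts.

This comparison has not been validated as a control. Reduced running at 50 ng, relative to littermates, will be read as not requiring microglial loss. A deficit exclusive to 500 ng could still be peripheral, so we will report it as following combined depletion.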